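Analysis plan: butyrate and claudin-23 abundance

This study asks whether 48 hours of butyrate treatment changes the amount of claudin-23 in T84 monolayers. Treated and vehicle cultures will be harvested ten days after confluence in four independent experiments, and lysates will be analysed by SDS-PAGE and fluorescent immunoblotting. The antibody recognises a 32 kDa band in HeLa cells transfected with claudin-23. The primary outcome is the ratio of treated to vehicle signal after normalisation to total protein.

We will define the band by its loss on knockdown. The HeLa control cannot fix its position, because endogenous claudin-23 can run near 130 kDa, probably as an SDS-stable oligomer. Membranes will be imaged uncut from roughly 15 to 250 kDa and will include T84 cells carrying a non-silencing shRNA or one of two independent targeting shRNAs, at matched differentiation. Only bands reduced by both will be quantified, regardless of mass. Because the precedent for 130 kDa is narrow, we will report the observed position together with our sample preparation conditions.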